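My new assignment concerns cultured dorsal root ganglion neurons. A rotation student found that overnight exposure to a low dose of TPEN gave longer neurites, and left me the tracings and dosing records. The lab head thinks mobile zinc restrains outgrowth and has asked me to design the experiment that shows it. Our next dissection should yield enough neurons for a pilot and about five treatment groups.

The customary move is to add zinc, watch the effect vanish and name zinc as the cause, but the effect would also vanish if copper were responsible. With oxygen around, TPEN robs even strong Cu(I) ligands by holding their copper as Cu(II). Filling TPEN with zinc shuts down both kinds of removal.

So four of my groups are already spoken for. They are vehicle, TPEN, PSP-2, and PSP-2 precomplexed with an equal molar amount of Cu(I). PSP-2 gets inside neurons and is selective for Cu(I). The fifth can be zinc-loaded TPEN, which tells me only whether the chelator must be empty to work. For overnight dosing, I'll titrate everything against survival, beginning TPEN under 1 µM and including the complexes.

Longer neurites with free PSP-2, but not its copper complex, would implicate copper without ruling zinc out. Growth with loaded chelators would suggest an off-target action. A TPEN-only effect would support zinc provided PSP-2 really depleted copper, so I'll try to pool cells for elemental analysis. I'd still need zinc imaging, because TPEN also takes manganese and iron.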